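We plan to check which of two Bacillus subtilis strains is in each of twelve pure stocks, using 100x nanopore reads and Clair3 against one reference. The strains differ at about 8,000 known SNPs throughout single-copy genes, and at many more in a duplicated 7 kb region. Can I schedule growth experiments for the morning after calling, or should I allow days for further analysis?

A duplication crowded with differences does catch my eye. Where reads can fit either of two similar places, misplaced ones can dilute a real allele until it goes uncalled, even at normal depth. That may well happen in your 7 kb region, making it look too much like the reference.

To mislead you, though, the lost calls would have to carry the decision. You are choosing between two known strains with thousands of distinguishing sites in single-copy genes. Losing every call in the duplication would leave that choice unchanged, and you are making no claim about the duplication's own sequence.

Run Clair3 as usual, match each stock to the known SNP profiles, and book the growth experiments for the next morning.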